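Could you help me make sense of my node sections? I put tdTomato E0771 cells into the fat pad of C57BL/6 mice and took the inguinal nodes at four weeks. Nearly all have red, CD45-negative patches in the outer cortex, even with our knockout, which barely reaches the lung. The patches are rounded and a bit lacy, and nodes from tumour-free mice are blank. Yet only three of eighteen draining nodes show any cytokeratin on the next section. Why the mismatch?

My best bet is that most patches are follicular dendritic cells holding tdTomato that drained from the tumour. These cells are CD45-negative, form rounded, lacy networks in follicles, and retain antibody-bound foreign protein for weeks. That would explain both the blank controls and the positive knockouts, since only a primary tumour is needed.

Stain a spare section for CD21/35, IgD or B220 to outline follicles, and DAPI, and examine it by confocal. Red signal tracing the CD21/35 mesh among small B cell nuclei is captured protein. Real deposits have filled red cytoplasm around large, atypical nuclei, usually start in the subcapsular sinus and displace lymphocytes. Follicular dendritic cells have large nuclei too, so don't rely on size alone. Your three cytokeratin-positive nodes make a useful comparison.

The other possibility is that cytokeratin is missing tumour, because E0771 is fairly mesenchymal and can stain weakly. Run your primary tumour alongside, and if it is patchy, don't treat three of eighteen as the true rate. Small deposits can also vanish between sections, though hardly this consistently.

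Rescore blind at several levels, counting only nucleated tumour cells outside the CD21/35 networks, and check for direct invasion if you injected the fourth fat pad. If doubt remains, use genomic DNA qPCR for tdTomato or culture dissociated nodes from the next cohort, since captured protein registers in neither. Collect that cohort at matched primary sizes, so slower growth isn't mistaken for less spread. Don't judge the knockout on red area alone.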